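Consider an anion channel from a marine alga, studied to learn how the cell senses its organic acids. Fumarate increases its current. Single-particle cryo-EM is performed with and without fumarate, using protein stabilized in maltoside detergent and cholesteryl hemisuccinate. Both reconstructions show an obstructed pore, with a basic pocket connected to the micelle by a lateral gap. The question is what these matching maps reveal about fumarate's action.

The usual reading is that fumarate needs voltage to act, but this assumes its site was available. Cholesteryl hemisuccinate (CHS) also carries a carboxylate and can anchor in such gaps.

For simple competition at one site, ligand occupancy is

f = (L/K) / (1 + L/K + C/Kc).

Here L is the free fumarate concentration, C is the CHS level in the micelle, and K and Kc are their dissociation constants in corresponding units. Because CHS accumulates in micelles, C/Kc can greatly exceed L/K. Then f stays near zero in both samples.

A map averages over particles, so the difference between maps is approximately f times the density change caused by fumarate binding. A small f therefore hides even a large change.

The remedy follows: set C to zero by purifying without CHS from solubilization onward, then image with and without fumarate. Since averaging still conceals minority states, classify both datasets alike on pore and lipid density, without symmetry.

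Extending this mechanism beyond one malate channel is tentative. If the classes remain unchanged, investigate bilayers and voltage.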